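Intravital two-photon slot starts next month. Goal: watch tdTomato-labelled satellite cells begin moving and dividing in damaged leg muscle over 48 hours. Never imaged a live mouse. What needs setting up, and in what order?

Start with animal approval and the mice, since those take longest. I'd plan on repeated sessions of two to four hours with recovery between them, as 48 hours of continuous anaesthesia isn't realistic. Check now that your protocol covers injury, surgery, repeat anaesthesia and returning animals to housing, and book training with the vet and an experienced imager.

This week, begin tamoxifen if you're using Pax7-CreER, typically 75 to 100 mg/kg daily for five days, followed by at least a week of washout. Include two or three practice mice.

Next, build a leg holder, because motion is the usual reason these experiments fail. Secure the knee and foot independently of the torso, and bring a coverslip onto the muscle without stopping blood flow. The TA is accessible but generally needs skin opened or a window fitted. The flexor digitorum brevis in the foot is worth considering for imaging through skin.

Then set up the optics on a freshly culled mouse. Use a 20× or 25× water objective at about 1,040 nm, collecting tdTomato and collagen second harmonic signal near 520 nm. Start with 512 × 512 pixels, 2 to 3 µm steps through 60 to 100 µm, and a stack every five to ten minutes at the lowest usable power.

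Follow that with a terminal live rehearsal. Induce with 3 to 4% isoflurane and maintain at 1 to 1.5%, with feedback heating to 37°C, eye ointment, subcutaneous saline and breathing monitoring. Keep the muscle warm and moist too, since cooling slows migration.

Finally, pilot a small, superficial needle injury with analgesia, which keeps the damage within imaging depth and provides a landmark. If you use barium chloride or cardiotoxin in the TA instead, start with 10 µL, as the usual 50 µL kills more satellite cells and delays the survivors' division. Expect little movement on the first day and most divisions from around 36 to 72 hours, so consider imaging from 24 to 72 hours. Vessel maps will help you relocate fields, though rarely individual cells. If recovery imaging proves difficult, use one longer terminal session per mouse at staggered times.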